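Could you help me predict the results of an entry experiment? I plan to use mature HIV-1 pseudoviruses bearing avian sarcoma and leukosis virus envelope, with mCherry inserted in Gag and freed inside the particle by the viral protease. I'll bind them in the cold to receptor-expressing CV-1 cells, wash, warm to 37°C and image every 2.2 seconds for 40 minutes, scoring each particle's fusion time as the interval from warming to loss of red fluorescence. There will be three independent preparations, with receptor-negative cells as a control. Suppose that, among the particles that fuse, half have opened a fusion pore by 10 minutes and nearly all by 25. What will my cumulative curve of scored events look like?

I am comparing pore opening with marker loss, so any delay between them shifts the curve. Receptor-negative cells cannot cancel that delay, because their particles do not fuse.

Could the capsid hold mCherry back? Protease frees the marker throughout the virion, and the closing core encloses only a minority of that volume. For scoring to follow uncoating, the trapped share would have to keep the spot looking red. I expect most of the signal to vanish abruptly at fusion, leaving at most a faint remnant. The pore must widen to a few nanometres first, but that would have to take minutes in most particles to reshape this curve, and I expect generally shorter lags.

The fusing particles also experience endosomal acid, which the controls may not encounter equally. However, mCherry's pKa is around 4.5, so the roughly pH 6 that triggers this envelope should barely dim it.

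I therefore expect a curve that closely follows pore opening: a short lag for uptake and acidification, a rise to half its final height at about 10 minutes or slightly later, and a plateau around 25 minutes. That plateau represents the fusing fraction of bound particles, while receptor-negative cells should stay near zero.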